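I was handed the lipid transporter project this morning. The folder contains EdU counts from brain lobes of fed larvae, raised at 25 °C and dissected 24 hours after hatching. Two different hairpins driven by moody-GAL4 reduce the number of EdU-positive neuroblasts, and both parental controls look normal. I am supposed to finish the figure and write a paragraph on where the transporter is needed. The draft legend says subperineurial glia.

First I need to count which glia our moody-GAL4 stock labels in 24-hour lobes. I expect most subperineurial glia, plus nearly half the neuropil glia, or around 15 extra cells per lobe. The evidence for that is slim, which is another reason to look. Both hairpins share the driver, so their agreement cannot settle the location.

I'll cross to UAS-histone-RFP, use the same food at 25 °C, and stain for Repo. Complete stacks should give roughly 100 glia per lobe, and nerve cords get their own tally. I'll assign subtypes by position and morphology before opening the red channel. Then I'll divide labeled by total nuclei within each subtype for coverage, and labeled subperineurial nuclei by all labeled nuclei for specificity.

If the pattern holds, the legend becomes: "The transporter is required in moody-GAL4-expressing cells, which here include subperineurial glia and some neuropil glia." Either group, or both, could be responsible. I can restore the original wording only if the EdU defect survives a knockdown that demonstrably spares neuropil glia.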